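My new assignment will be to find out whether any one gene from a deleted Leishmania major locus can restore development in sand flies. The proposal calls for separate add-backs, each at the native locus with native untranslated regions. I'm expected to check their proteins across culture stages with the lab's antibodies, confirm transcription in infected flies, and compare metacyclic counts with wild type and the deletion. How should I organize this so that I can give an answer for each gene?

A successful rescue will be easy to read, so I should plan around a failure. To call a gene insufficient, I need its protein to have been present in the fly. Nothing in the proposal shows that. An add-back built this way can be properly regulated in culture and transcribed in the insect while its protein is undetectable there. My essential addition is therefore antibody staining of cells from the gut.

Could I imitate the fly in a flask? Growth in 5% sucrose doesn't reproduce the known loss, so I'll dissect.

I also need a line that shows what rescue looks like. I'll restore the intact locus, since piecing it together from separate constructs can fail to rescue.

For the infections, I'll put early log-phase promastigotes into heat-inactivated rabbit blood at 10^6 per ml, feed the flies and house them at 26°C. Twelve days later I'll prepare midgut smears and fix them with 100% methanol. Then I'll permeabilize in PBS with 0.2% Triton X-100, block, and add primary followed by fluorescent secondary antibody. The single-gene, wild-type, deletion and intact-locus slides all go through together.

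My scoring sheet needs a stage beside every fluorescence reading. I'll count a cell as metacyclic if its body measures under 14 μm and its flagellum is at least double the body length.

I'll set my rules now. Bad controls mean that I repair the assay before reading further. Normal protein, with rescue by the intact locus only, means that the gene is insufficient alone. Plenty of cells at the expressing stage but no signal means that I try another construct first. No signal and hardly any such cells means "unresolved," since I couldn't tell a construct failing in the fly from parasites halting before they would show the protein.

For any gene whose protein I can't stain in gut cells, I'll report a failure as "this construct did not rescue" and keep the gene as a candidate.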